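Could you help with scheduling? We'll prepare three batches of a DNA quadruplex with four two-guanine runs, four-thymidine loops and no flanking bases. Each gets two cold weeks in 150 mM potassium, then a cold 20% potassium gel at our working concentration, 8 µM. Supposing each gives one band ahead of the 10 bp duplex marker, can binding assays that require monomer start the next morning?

Your timetable rests on naming a species from its position, which fails when related forms travel together. On brain blots, for instance, full-length amyloid precursor protein runs so close to its secreted form that it gets counted as secreted. Quadruplexes have such an overlap just behind the unfolded strand, which lies between 15 and 20 bp. There, a slow one-stranded fold can be mistaken for a dimer.

That confusion needs a band in the slow zone, however, and yours would be ahead of 10 bp. Under your conditions, that is where monomeric baskets run, and your loops favour that fold. If the gels look as you describe, record each batch as monomeric at 8 µM and start the assays the next morning.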